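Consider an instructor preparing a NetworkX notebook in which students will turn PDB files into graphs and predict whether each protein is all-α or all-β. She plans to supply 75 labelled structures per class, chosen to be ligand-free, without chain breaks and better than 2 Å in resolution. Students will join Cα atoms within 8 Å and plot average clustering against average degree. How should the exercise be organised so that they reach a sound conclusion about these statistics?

The exercise should be organised around the choice of distance. At the customary 7.0–8.5 Å, the classes overlap, and students will be tempted to dismiss the statistics. Yet the overlap comes from the cutoff. Below about 6 Å the same quantities begin to separate the classes, and they work well near 5.5 Å. At 5.0 Å clustering drops almost to nothing, the classes exchange positions, and the clear division is lost.

**Build the graphs.** Write a function that takes a cutoff, adds a node for every residue, and joins all Cα pairs closer than that distance, including neighbours along the chain.

**Summarise them.** For N nodes and E edges, mean degree is k = 2E/N. Mean clustering C, returned by `nx.average_clustering(G)`, averages 2t/[d(d−1)] over nodes, where d is the degree and t the number of edges among a node's neighbours.

**Sweep the distance.** At 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, fit a logistic regression on k and C and score it on families excluded from fitting. Where accuracy stays high around the best value, use that value and report the window. A working network gets about nine in ten or more right, possibly fewer in unfamiliar families.

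**Widen the range if necessary.** When the window is too narrow, test a chemical graph. Omitting hydrogens, connect consecutive residues and those with any of these contacts:

- A hydrogen-bond donor and acceptor lie within 3.8 Å.
- Side-chain carbons of Ala, Val, Leu, Ile, Met, Phe, Trp, Pro or Tyr lie within 5.0 Å.
- Side-chain nitrogen and oxygen atoms of Arg, Lys, His, Asp or Glu lie within 6.0 Å.
- Disulfide sulfurs lie within 2.2 Å.

Adjust the hydrogen-bond distance first. It gives separation from 3.4 to 5.0 Å, more weakly beyond 3.8 Å, and fails at 3.2 Å.

If nothing separates, students should examine coordinates and labels before trying other measures. The notebook should finish with a plot of accuracy against cutoff, from which they judge the statistics.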